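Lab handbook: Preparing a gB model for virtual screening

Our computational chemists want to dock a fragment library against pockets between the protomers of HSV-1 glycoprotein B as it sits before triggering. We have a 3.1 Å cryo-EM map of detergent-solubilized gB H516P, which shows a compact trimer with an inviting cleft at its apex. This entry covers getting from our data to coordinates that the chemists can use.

The apical cleft, together with H516P, points to the open, primed state. Closed prefusion gB needs straight central helices, as postfusion gB does, so this proline traps the kinked intermediate.

1. Hold the docking, because the cleft may not exist in resting gB.
2. Express wild-type residues 31–904, with a signal peptide and N-terminal tag, in human suspension cells. This preserves the membrane-proximal region and tethering helix, which restrain the trimer.
3. Extract in DDM/CHS at pH 8. Such gentle handling should leave roughly four particles in five closed.
4. Subclassify the compact particles in 3D and count each state, since primed and closed trimers look broadly alike. Build into the class with straight, bundled helices and a sealed apex.
5. If follow-up binding assays need uniform protein, use S392C/A527C without prolines, which fastens domain II to the central helix. Dock against wild type, because the disulfide distorts the 392 loop.

The expected proportion rests on limited evidence in detergent, so record your own counts with the coordinates.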